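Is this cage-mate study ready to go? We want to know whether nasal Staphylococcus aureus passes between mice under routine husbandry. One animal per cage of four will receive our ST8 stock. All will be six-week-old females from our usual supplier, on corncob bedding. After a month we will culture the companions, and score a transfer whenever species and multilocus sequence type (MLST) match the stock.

Best answer: Not quite, because a single badge is taken as proof of origin, without knowing who else wears it. When such a badge is shared, outsiders are counted in and their history is misassigned. Fly researchers find this when a "brain" driver also activates nerve cord cells, which probably cause an apparent sleep rebound.

For you, any companion that arrives with its own ST8 becomes a transfer, so you could report sharing in cages where none occurred.

Supplier mice can carry ST8 S. aureus, and may yield only that resident even after direct inoculation. MLST can't tell the difference. Screen this shipment with nasal and fecal cultures, however clean the last was, save isolates, and drop cages containing carriers. Add wholly sham-inoculated cages, since screening can miss carriage. Finally, spa-type several colonies from each donor and companion against the stock, turning to whole genomes if a resident shares its spa type.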